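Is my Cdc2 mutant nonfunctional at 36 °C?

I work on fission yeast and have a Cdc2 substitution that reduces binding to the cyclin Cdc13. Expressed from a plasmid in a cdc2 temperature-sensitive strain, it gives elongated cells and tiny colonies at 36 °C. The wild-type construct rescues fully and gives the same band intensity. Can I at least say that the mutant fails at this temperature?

Even that goes too far. The chromosomal Cdc2 could be inactive yet still bind cyclin. Your wild-type construct would win enough cyclin back, whereas a weak binder might not, however well it is expressed. So far you have poor complementation in that strain, with competition as one explanation.

Move the same plasmids into a host whose chromosomal cdc2 can be shut off, or shuffle them into a deletion strain. Confirm that the resident protein disappears, using a blot that distinguishes it from yours. Then measure colony growth and cell length at 25 °C and 36 °C, ideally beside a partly defective mutant that binds cyclin normally.

If only your weak binder recovers at 36 °C, competition is likely, and putting the temperature-sensitive protein back should reverse the recovery. If it stays sick, the defect is its own.

Good rescue deserves the same test for proteins that self-assemble, since mixed assemblies can conceal faults. Experience varies among labs, so check rather than assume that Cdc2 behaves either way.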